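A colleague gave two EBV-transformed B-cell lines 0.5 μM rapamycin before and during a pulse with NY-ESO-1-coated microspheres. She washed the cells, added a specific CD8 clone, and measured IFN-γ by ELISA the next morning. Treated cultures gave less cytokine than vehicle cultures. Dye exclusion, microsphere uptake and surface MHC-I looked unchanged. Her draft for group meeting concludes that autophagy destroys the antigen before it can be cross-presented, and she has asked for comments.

That conclusion would blame antigen processing for a loss that may have nothing to do with it. Rapamycin pretreatment of B-cell lines can also depress responses to minimal peptide, which needs no processing. Washing does not reliably prevent this, and all three of her checks can look normal while it happens.

She should repeat the experiment in both lines with microspheres and peptide side by side, each with drug and vehicle, expecting another decrease. The antigens must give similar, subsaturating responses, or the peptide wells may look falsely resistant.

Within each run, she should divide treated by vehicle IFN-γ to obtain R, then calculate D = ln(R for microspheres) − ln(R for peptide) and test D across runs. If both responses halved, for instance, D would be zero, pointing to general suppression. Her processing claim needs a negative D that uptake does not explain, and it assumes suppression affects both arms proportionally.

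This suppression has limited documentation and no established mechanism. Before naming autophagy, she should also confirm any microsphere-specific effect with a second, equally controlled perturbation.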